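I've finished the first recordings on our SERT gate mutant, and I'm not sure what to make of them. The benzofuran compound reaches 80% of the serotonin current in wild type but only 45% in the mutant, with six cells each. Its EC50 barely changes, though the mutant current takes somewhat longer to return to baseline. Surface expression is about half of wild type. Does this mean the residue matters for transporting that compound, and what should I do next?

It suggests that the residue affects how SERT handles the compound, but it doesn't yet show a change in transport. Much of SERT's current is uncoupled from substrate flux, so the two can change independently. Halved expression shouldn't explain the result, provided you normalized to saturating serotonin in each cell.

The mutant may cycle more slowly with the benzofuran, perhaps through slower gating or release inside, which fits both the smaller current and the slower recovery. But at pH 7.4, a lipophilic amine can mimic both by diffusing in, inhibiting from inside, then leaking out and rebinding. Alternatively, the compound may be transported normally but favor the conducting state less, or the mutation may have increased serotonin's current per transporter, lowering your ratio.

Start with the recordings you have. Compare both substrates in pA/pF, expecting serotonin's current to be roughly halved by expression alone. Then fit the washout decays. Slowing for both substrates suggests a general gating defect, while slowing only for the benzofuran could be a selective effect or rebinding. Check that both curves plateau without a downturn and put a confidence interval on the difference, because small mutant currents are sensitive to drift.

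Next, record at external pH 5.5 (10 mM MES) to reduce the permeant neutral form. This may not work in every system, so check that both constructs keep a similar serotonin EC50 and that any downturn or rebound shrinks. Use around ten cells per construct across at least three transfections, bracketing a just-saturating benzofuran application with serotonin (usually 10 µM, if that saturates the mutant). Define the baseline with paroxetine last, since it washes out poorly. To prevent rebinding, apply either substrate for about five seconds, then switch directly into 100 µM cocaine. Only slowness that persists supports slower cycling. You can also test recovery with serotonin after buffer washes of roughly 0.5 to 60 seconds, though rebinding can slow that too.

To claim a transport effect, measure initial benzofuran uptake by LC-MS or radiolabel, subtract uptake with inhibitor present, and compare with serotonin uptake in each construct. If passive entry swamps the signal, efflux of preloaded tritiated serotonin is a good, though indirect, fallback. For now, you can say that the mutation reduces the compound's apparent maximal current relative to serotonin.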